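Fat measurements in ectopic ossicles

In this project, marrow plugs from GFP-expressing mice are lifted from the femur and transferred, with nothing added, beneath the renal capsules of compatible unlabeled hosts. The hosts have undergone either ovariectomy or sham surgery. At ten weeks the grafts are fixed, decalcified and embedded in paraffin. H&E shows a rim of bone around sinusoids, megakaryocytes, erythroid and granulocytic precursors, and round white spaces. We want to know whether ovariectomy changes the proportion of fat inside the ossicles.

Use standard H&E adipocyte measurements for these specimens. Grafts made with Matrigel need perilipin and frozen-section lipid staining first, because retained gel can pass for fat cells. Our plugs are transferred with nothing added, so that source of false adipocytes is absent.

1. Code the blocks before cutting. Deciding where a cell ends takes judgment, and knowing the surgical group can sway it.

2. Collect sections at regular intervals through the whole ossicle, beginning at a random depth. Fat cells cluster, so this step does the most to make the estimate representative.

3. View each graft beside a section of native marrow. The mixed precursors, megakaryocytes and sinusoids already seen support the description "marrow-like," and a brief comparison confirms that each specimen fits it.

4. Draw the cavity boundary along the inner bone surface. Leave out trabeculae and kidney, since including them would dilute the fat percentage by a different amount in every graft.

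5. Mark round or oval empty profiles with delicate rims as adipocytes. A flattened nucleus at the edge is helpful but often lies outside the section. Reject jagged gaps and spaces with red cells or an endothelial lining, because these are tears and vessels.

6. Add up the adipocyte area across levels, divide by the summed cavity area and multiply by 100. Record profile counts and sizes too, as fat can expand through either more cells or larger ones.

7. Compare the groups using one value per host. Sections from the same animal are not independent replicates.

8. Report the result as percent adipocyte area within the ossicle cavity. If you also wish to attribute the fat to the donor, stain for GFP, because host cells enter these grafts and H&E cannot reveal origin.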